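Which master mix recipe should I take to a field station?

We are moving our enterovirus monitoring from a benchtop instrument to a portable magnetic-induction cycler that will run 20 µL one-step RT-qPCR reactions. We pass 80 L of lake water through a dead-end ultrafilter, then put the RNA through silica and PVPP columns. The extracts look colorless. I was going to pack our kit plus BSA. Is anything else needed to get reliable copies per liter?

Pack T4 gene 32 protein (gp32) too. Whatever cycler you use, your filter concentrates humic substances, and even colorless extracts can retain enough to hide viral RNA. BSA often recovers a cycle or less, whereas gp32 can recover five or more in a badly inhibited extract. It binds single-stranded nucleic acids and probably helps reverse transcription.

1. Make the mix with gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL, both final. For fifty 20 µL reactions, that means 2.5 µL of 10 mg/mL gp32 and 20 µL of 20 mg/mL BSA. Start with 4 µL of template, and run standards in the same mix.

2. Leave out betaine and GC enhancers, which can make RNA reactions fail.

3. Before traveling, spike equal amounts of enterovirus RNA into your worst extracts and clean water. Test no additive, BSA, gp32, and both, at least in triplicate in one run. The evidence is thin and other labs' results are mixed, so this check matters, especially if your kit already tolerates inhibitors.

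4. Calculate ΔCt = extract Ct − water Ct, allowing for any native virus. Suppression is about (1 + E)^ΔCt, where E is fractional efficiency. At full efficiency, a five-cycle delay means reading about 32 times too low. Choose the mix with the fewest failures and the smallest delay.

5. At the station, run a spiked partner for every sample, using the enterovirus assay itself. Inhibition can persist with both proteins, and a surrogate virus can understate it.

6. If the delay exceeds about two cycles, dilute or repurify and retest. Try the proteins first, because tenfold dilution costs about 3.3 cycles and can lose a weak positive. Report any negative that stays inhibited as inconclusive.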